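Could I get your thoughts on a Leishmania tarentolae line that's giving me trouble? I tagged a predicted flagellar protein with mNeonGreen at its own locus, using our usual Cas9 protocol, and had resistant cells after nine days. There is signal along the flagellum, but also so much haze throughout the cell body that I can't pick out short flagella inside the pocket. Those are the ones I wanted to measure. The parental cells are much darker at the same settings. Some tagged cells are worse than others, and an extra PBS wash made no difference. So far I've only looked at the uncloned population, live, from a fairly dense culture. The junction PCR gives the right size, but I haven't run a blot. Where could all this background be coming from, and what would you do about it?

The haze is most likely mNeonGreen inside the cells, since the parentals are dark and washing doesn't help. I would consider these sources, in order:

1. Unassembled fusion protein may be accumulating in the cytoplasm, perhaps more so in a dense culture. Keep the cells in mid-log phase for two or three passages.

2. Your population may contain different integrations or copy numbers, which junction PCR won't exclude. Clone by limiting dilution and screen about a dozen lines.

3. The tag may be cleaved off or hindering incorporation. Run an anti-mNeonGreen blot, looking for free tag near 27 kDa. Tagging the other end can fix either problem, and also changes which UTR is replaced, which may correct overexpression.

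The quickest test may also give you your measurements. Settle washed cells on poly-lysine slides, extract with 0.5% NP-40 in PEME for two to five minutes, rinse, fix in 2% formaldehyde for ten minutes and add Hoechst. Soluble haze should disappear while axonemal signal stays, and the kinetoplast will help you find the flagellar base.

If the flagellar signal disappears too, the protein is probably membrane associated or loosely bound. In that case, use confocal sections of fixed whole cells, or measure length with an axonemal marker such as tagged PF16. Avoid paraflagellar rod markers, which miss the portion inside the pocket.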